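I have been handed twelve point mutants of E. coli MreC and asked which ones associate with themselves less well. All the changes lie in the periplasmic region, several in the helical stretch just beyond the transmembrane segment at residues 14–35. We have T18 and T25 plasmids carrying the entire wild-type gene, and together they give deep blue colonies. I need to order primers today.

I should clone residues 33–367, with no signal peptide, and score the mutants in the cytoplasm. Simply mutating our existing plasmids would preserve topology, but anchored fusions can stay blue even when self-interaction is damaged.

Starting at residue 33 removes the tail and nearly all of the anchor while keeping the nearby helices that may form the interface. Both tags go on the N-terminus, and each mutation goes into both plasmids. Once the wild-type domain clearly outperforms empty vectors, I will spot the mutants beside it on 40 µg/mL X-gal and 100 µM IPTG, overnight at 30°C. White spots need an immunoblot to exclude degradation.

I will make the full-length set too, but its blue color cannot cancel a defect in the free domain. Support for this design is qualitative and limited to MreC, so I will check a few affected and unaffected mutants by cysteine crosslinking of the intact protein in cells. Crosslinking is also my fallback if the wild-type domain stays white.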